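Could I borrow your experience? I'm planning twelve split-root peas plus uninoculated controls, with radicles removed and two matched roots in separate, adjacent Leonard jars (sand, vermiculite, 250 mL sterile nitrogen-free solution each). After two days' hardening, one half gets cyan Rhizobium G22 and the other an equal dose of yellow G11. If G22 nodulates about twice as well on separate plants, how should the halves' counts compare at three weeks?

I'd expect the G22 half to carry roughly twice as many nodules as the G11 half, averaged over the twelve plants, with plenty of scatter in individual pairs.

The roots are matched and get equal doses at the same time, so each strain has the same opportunity on its own side. They do share a shoot, and autoregulation will limit nodule numbers, but that signal reaches both halves and neither gets a head start in inoculation. So I'd trust the approximate ratio more than the absolute counts from separate plants.

Could bacteria cross between jars and even things out? Each has its own substrate and reservoir, so there's no liquid path, and a stray splash would deliver very few cells against a whole resident inoculum. It would take substantial early transfer to shift the counts. You'd also see that as wrong-coloured nodules, while the uninoculated plants would reveal general spread. With ordinary sterile handling, I wouldn't expect it to matter.

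I'd compare the halves as pairs within each plant and look for about two-thirds of the nodules on the cyan side.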